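A culture well seeded with one mammary cell can look empty after a week, yet yield colonies when replated. Counting only visible organoids misses progenitors that make small clones, and adding more wells simply repeats the undercount.

Fly geneticists can lose mutants by keeping only lines whose PCR product reveals a deletion after transposon excision. A normal-looking line may still lack detectable protein, possibly through a distant regulatory lesion. Both procedures recognise only conspicuous positives.

**Exercise**

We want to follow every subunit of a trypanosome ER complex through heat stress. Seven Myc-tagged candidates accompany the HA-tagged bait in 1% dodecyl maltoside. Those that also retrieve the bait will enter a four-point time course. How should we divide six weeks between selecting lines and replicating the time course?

**Solution**

The schedule depends on an early filter, and later replication cannot restore real cases that a filter excludes.

- Reverse recovery matches organoid visibility or an altered PCR product.
- One-way subunits match small clones or hidden mutants.

We could therefore measure part of the complex precisely and mistake its response for the whole.

Real members can fail reciprocal precipitation, possibly by dissociating during capture. Because results vary among laboratories, reserve the opening weeks for checking all seven. Start with native gels, including untagged cells, as anti-HA can give a convincing large band by itself. Enrol candidates that reproducibly co-migrate and specifically precipitate in at least one direction.

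Allow time for a detergent dilution series too. Extraction can dislodge one member from a surviving complex, so try lower concentrations before retagging, excluding or demoting any candidate without a band. Then allocate the remaining weeks to replicates.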